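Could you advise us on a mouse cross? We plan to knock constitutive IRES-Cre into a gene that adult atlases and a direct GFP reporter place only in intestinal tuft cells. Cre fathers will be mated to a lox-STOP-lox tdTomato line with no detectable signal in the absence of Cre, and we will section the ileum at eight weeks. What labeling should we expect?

Reporter leak is the usual worry, but yours is dark without Cre. I am more concerned that your evidence of specificity comes from one age, while your tool operates at every age. Identifiers are often shared by populations that nobody sampled. Genes taken to mark a bacterial bile acid pathway, for example, overcall it in short bowel syndrome, probably because other bacteria there carry similar ones.

Your unsampled population is the early embryo. Any cell that recombines there passes the label to all its descendants, so you could get patches or a wholly red gut, and mistake that for tuft cell progeny.

I can't predict which you'll see from adult data. BCMA has an equally clean direct reporter, confined to antibody-secreting cells, yet constitutive BCMA-Cre labels the whole mouse, probably because of transient transcription at four to eight cells. Before building, look up your gene in oocytes, zygotes, each cleavage stage, morulae, blastocysts and early post-implantation embryos, without pooling them. Treat early transcripts as a warning. Whatever you find, compare blood and several organs in your first litter with Cre-negative littermates before breeding more.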